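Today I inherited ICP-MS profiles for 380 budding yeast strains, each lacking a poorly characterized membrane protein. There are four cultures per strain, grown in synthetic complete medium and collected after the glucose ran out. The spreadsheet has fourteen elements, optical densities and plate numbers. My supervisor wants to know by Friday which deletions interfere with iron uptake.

Yeast with plenty of nutrients can lose high-affinity iron uptake and show it only as a rise in molybdenum. Iron may not move significantly, and neither may copper, cobalt, manganese or zinc. Sorting on iron, or looking for compensating metals, could therefore lose the strains I want.

That profile comes from a single screen in synthetic medium, and elsewhere uptake mutants do run low in iron or copper. I'll accept any of the three signals. First I need to see whether our Mo is quantifiable and whether it rises in FET3, FTR1 and CTR1 deletions handled our way.

After correcting for biomass and plate, I'll calculate Z = (strain value − reference median) / robust standard deviation. My starting cutoffs are +3.5 for Mo and −3.5 for Fe or Cu, tuned to control recovery and false discovery rate.

I'll label high-Mo strains as possibly iron deficient, perhaps through poor copper delivery. Mitochondrial trouble is the chief rival, especially where K and Mn drop. Friday's list will be provisional until we've tested chelator sensitivity, metal rescue and growth on glycerol.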